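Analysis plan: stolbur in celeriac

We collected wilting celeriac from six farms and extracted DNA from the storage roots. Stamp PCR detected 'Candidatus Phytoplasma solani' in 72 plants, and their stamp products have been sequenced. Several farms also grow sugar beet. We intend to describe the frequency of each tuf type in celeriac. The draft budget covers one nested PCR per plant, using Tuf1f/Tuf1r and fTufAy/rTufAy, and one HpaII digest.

The budget assumes that every stamp-positive root will amplify with a single tuf system. In beet taproots, that system can miss nearly half of infections, and different primers recover most of them. The cause is unknown and celeriac may differ, so we will record recovery for each system.

We will buy both primer systems at the start. Whenever the standard band of about 940 bp is faint or missing, we will amplify the original extract with fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1, before considering re-extraction. A gradient on a known positive will set annealing temperatures.

Because HpaII alone would count tuf-d as tuf-b, each product will receive separate HpaII (37°C) and TaiI (65°C) digests. We will read these on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references made with matching primers, since amplicon lengths differ.

Sequencing will distinguish tuf-b1 from tuf-b2 and verify each multilocus genotype, along with random samples from every farm. Plants that fail both systems will remain in the dataset as partial genotypes.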